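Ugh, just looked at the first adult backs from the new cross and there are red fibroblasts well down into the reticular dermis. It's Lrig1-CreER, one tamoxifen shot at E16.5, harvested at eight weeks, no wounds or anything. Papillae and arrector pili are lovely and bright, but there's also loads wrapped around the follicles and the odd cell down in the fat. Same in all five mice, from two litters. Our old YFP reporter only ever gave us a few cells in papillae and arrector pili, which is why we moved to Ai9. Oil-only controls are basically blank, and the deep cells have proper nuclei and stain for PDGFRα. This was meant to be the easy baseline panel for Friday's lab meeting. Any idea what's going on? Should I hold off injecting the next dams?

Keep injecting. This is the normal pattern when Lrig1-CreER recombines efficiently at E16.5. Sparse labelling marks mainly papillae and arrector pili, while efficient labelling adds plenty of dermal sheath (your cells wrapping the follicles), reticular fibroblasts and the odd cell in the fat. Ai9 is much brighter and recombines more readily than YFP, which was probably showing you only a fraction of the lineage.

Your blank oil controls argue against leak, and the nuclei and PDGFRα support real fibroblasts.

It isn't clear whether the deep cells expressed a little Lrig1 at induction or mixed in as the dermis grew. If that matters to you, take two or three pups from the next litter at P2 to see whether label is already deep. In later experiments, compare with identically induced controls before calling deep cells migrants, and add a Dlk1-CreER trace if you need to separate the lineages.

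For Friday, show it beside the oil control, with the percentage of PDGFRα cells labelled in papillary dermis, reticular dermis and fat. Score perifollicular cells separately, checking neighbouring sections for follicles just out of plane. That is your baseline panel.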